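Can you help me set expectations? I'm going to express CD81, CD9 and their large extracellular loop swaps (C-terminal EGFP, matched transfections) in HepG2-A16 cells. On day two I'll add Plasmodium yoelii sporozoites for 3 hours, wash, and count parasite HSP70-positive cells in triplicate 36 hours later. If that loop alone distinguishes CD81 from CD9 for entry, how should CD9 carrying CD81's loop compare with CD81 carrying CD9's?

I first need to know whether these cells offer the parasite another way in. HepG2-A16 cells have essentially no surface CD81 and support very little productive Plasmodium yoelii infection, while supplying CD81 makes them permissive. CD9 does not substitute, so the parental constructs should give me a useful high and low reference.

What else differs between the constructs? EGFP is bulky, and I wonder whether it could disturb folding, trafficking or partner binding. It sits on the cytoplasmic tail, across the membrane from the loop, and all four proteins carry it. A shared penalty would largely cancel, and tagged CD81 supporting infection would show that the tag is tolerated. To change the ranking, it would have to disable one chimera selectively. That seems unlikely for whole-loop swaps between related tetraspanins, which keep the loop's disulfides together. Matched transfection does not guarantee matched surface display, so I would stain intact cells with loop-specific antibodies, but modest differences should only alter the size of the rescue.

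I also consider whether a count at 36 hours reflects entry. Sporozoites can traverse cells without forming a vacuole, and a few can persist in nuclei. Washing and the long incubation remove most nonproductive parasites, and the remainder should give a small background shared across constructs. The backbones would need very different effects on later survival to obscure the entry difference, and I see no reason to expect that.

If the loop alone makes the difference, I expect CD9 carrying CD81's loop to give clearly more HSP70-positive cells, roughly matching wild-type CD81 at similar surface expression. CD81 carrying CD9's loop should stay near background, alongside CD9 and untransfected cells. Even in permissive wells only a small minority of cells will be infected, so I would judge the rescue against the CD81 wells.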